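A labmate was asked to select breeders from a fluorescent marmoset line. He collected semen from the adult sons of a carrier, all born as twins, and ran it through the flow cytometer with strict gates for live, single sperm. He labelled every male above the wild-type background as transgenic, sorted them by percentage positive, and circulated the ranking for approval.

This ranking could include males with nothing to transmit. A non-carrier with a transgenic twin can show substantial sperm fluorescence despite strict gating, although nobody knows how often. Blood PCR cannot resolve this, because twins exchange blood stem cells.

Run transgene PCR, with controls, on each male's sperm and on his skin fibroblasts after depleting blood cells by culture, freezing, thawing and at least five days of reculture. Approve males positive in both, without ordering them by fluorescence. Expect no transgenic young from a male negative in both, however bright his sperm.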